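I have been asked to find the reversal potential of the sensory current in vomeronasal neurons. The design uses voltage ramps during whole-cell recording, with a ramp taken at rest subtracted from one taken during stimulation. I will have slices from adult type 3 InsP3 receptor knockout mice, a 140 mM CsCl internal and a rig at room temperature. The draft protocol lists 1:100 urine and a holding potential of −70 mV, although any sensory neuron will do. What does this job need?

Above all, I need a difference current big enough to show where it crosses zero. Urine gives about 3 pA at −70 mV in these mice, and less toward reversal, so a slight change in leak between ramps would swamp it.

Responsive apical neurons give several hundred picoamperes with 10 nM estradiol disulfate (E1050). That is the stimulus I want. Responders may be rarer than the roughly 40% of neurons that answer urine, so I will budget time for screening.

First I will hold apical cells at −70 mV and give vehicle, then five focal 5 s pulses, 4 min apart. I will log the hit rate, amplitude and rundown. In cells that stay large and steady, I will take ramps before, during and after a pulse, subtract the resting ramp, and read the zero crossing, corrected for the junction potential. Amplitudes vary widely between cells, so I will scale each curve to its own −70 mV value before pooling.

I am putting E1050 in the protocol and starting with that pulse series.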